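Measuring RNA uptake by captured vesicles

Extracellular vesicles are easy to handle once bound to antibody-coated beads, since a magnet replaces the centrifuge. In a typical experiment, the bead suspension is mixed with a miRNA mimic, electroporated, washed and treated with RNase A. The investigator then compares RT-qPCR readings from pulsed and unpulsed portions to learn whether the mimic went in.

A quick reading can overstate cargo content while wrongly suggesting that the pulse achieved nothing. The beads themselves adsorb mimic, and enough survives cleanup to dominate both readings. Harsher washing mainly loses vesicles.

Instead, treat the vesicle-bearing beads with about 25 µg/mL poly(A) carrier RNA for 5 minutes before they encounter cargo. With background reduced, test 3 kV/cm alongside the customary 1 kV/cm, as the stronger field can load more. Support for these values is narrow, so verify that carrier lowers the unpulsed reading and that enrichment grows with field.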